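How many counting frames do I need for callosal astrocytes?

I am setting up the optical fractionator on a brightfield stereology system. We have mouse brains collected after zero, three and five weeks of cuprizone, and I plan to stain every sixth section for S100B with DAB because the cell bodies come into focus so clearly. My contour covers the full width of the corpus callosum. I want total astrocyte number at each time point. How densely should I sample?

Check the stain before tuning the grid. The fractionator estimates the number of labeled cells, and extra frames only make that estimate more precise. S100B labels nearly all GFAP-positive cells at the demyelinating midline, but in the lateral tract a third or so may lack it, and possibly more at baseline. Your time course could therefore reflect changing expression as well as changing number.

1. Split your contour into midline and lateral regions, with the same boundaries in every animal.

2. Take spare sections from each time point and run fluorescence for GFAP, S100B, SOX10 and DAPI.

3. Disregard SOX10-positive cells. In each region, tally the rest as GFAP only (G), S100B only (S) or double positive (B).

4. Calculate S100B coverage as (S+B)/(G+S+B) and GFAP coverage as (G+B)/(G+S+B). Both are upper limits, as double-negative astrocytes never enter the tally.

5. For each region, choose a marker with high, steady coverage over time. This is the decision that matters most. GFAP is the better starting choice for demyelinated lateral tissue. S100B is reasonable at the midline, but needs oligodendroglial exclusion, which your single DAB stain lacks. ALDH1L1 is a broader option if you validate it in your tissue.

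6. Match the counting rule to the stain. GFAP leaves nuclei empty, so counterstain them, focus through each one, and accept it only when the surrounding signal continues into a cell body or emerging processes. Passing fibers do not qualify. If you automate later, check against blinded manual counts at every time point and stay manual if they disagree. Agreement tests only the scoring.

7. Report marker-positive astrocytes by region. GFAP increases with reactivity, so a claim about total number needs an independent marker.

Please don't just scale up the S100B counts. The lateral shortfall I quoted is a high-end figure from sparse evidence, and step 4 tells you what applies to your mice.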